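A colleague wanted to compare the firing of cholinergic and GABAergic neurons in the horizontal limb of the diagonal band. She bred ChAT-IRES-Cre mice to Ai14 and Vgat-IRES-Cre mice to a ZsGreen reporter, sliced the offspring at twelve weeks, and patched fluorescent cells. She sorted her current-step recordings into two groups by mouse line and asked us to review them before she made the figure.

The GABAergic group needs repeating. A reporter cross permanently marks cells that made Cre at any age, and in the basal forebrain this Vgat cross can label most cholinergic neurons. Both groups may therefore contain cholinergic cells, which would blur their differences.

She should inject about 30 nl of a Cre-dependent AAV, such as hSyn-DIO-mCherry, into eight-week-old Vgat-IRES-Cre mice and record four weeks later, away from the track. Virus reports only Cre activity after injection and labels very few cholinergic cells in this line. She should confirm the label by Vgat in situ hybridization and check that injected Cre-negative littermates are essentially dark.

Her cholinergic group is probably sound, since ChAT crosses are usually about as specific here as adult virus. Labs and animals differ, however, so she should stain both lines for ChAT and divide double-labeled cells by all fluorescent cells in the recording region. If the ChAT cross reaches 95%, she can keep those recordings, excluding any mouse with obvious off-target expression.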